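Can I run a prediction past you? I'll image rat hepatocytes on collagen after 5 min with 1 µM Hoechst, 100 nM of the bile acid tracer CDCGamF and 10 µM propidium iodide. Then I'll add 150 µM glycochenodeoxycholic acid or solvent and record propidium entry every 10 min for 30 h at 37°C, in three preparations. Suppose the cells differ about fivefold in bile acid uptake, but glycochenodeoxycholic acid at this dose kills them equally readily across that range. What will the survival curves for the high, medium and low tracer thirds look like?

The main thing I'd consider is whether the tracer could itself kill the brightest cells, linking uptake to death independently of your treatment. It is present at 100 nM, 1,500 times below the glycochenodeoxycholic acid concentration, and loading lasts only five minutes. Even a hundredfold concentration inside cells would give only about 10 µM. It would have to be extraordinarily toxic, or repeatedly and strongly illuminated, to compete with the challenge. Neither is likely if you image it once and then follow propidium. Your solvent wells would also expose such an effect as earlier death in their brightest third.

The opposite bias could arise if cells damaged during isolation take up little tracer and die early, pulling down the low third. That would need a sizeable damaged population, and your initial propidium image lets you exclude the already leaky cells before assigning thirds. Any remainder should be small in healthy preparations and would show up with solvent too.

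On your supposition, then, the high, medium and low curves should essentially overlap. All three will start at 100% and decline together after glycochenodeoxycholic acid, with similar median times to propidium entry where half the cells die, and no consistent ordering across preparations. The solvent curves should also overlap one another, but stay higher, with some background loss over 30 hours. Your assumption doesn't fix how fast or how far the treated curves fall, but a fivefold spread in uptake won't separate them if susceptibility is equal across that range.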